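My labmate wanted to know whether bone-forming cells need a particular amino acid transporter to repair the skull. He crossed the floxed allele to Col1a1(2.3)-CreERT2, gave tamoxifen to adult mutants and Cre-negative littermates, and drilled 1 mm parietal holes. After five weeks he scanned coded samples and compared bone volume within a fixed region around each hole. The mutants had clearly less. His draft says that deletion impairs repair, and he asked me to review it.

The comparison supports his conclusion. A single microCT volume becomes misleading when a manipulation reaches only some of the tissues building new bone. SMA-CreERT2 is an example, because it targets the outer surface and leading edge while largely sparing the dural side, which supplies over half of the repair. Unaffected bone can then conceal a real deficit, and each surface has to be traced separately in sections.

He used Col1a1(2.3)-CreERT2, however, which acts in osteoblasts at all three locations. There is no large untargeted source of new bone to dilute the result, so total volume is a suitable outcome. Old bone within the region will make the percentage difference smaller than the true loss of new bone, but it has not hidden the difference here.

He should keep the analysis as it is, plot one value per mouse, and report the genotype difference with its confidence interval. The methods should give the region dimensions, threshold and tamoxifen schedule. This claim does not require tracing individual surfaces, and the draft can go forward.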